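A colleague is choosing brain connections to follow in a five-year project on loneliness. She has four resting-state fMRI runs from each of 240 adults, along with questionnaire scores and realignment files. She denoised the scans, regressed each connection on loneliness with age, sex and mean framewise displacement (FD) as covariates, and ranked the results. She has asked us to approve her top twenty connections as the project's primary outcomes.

The ranking could still reflect movement. People with equal mean FD can differ in motion's spikiness, spectrum and persistence, which can also relate to connectivity. Before approval, extract each FD trace's mean, median, spread, skewness, log maximum, gamma parameters, wavelet frequency balance and Hurst estimates. Average across runs, standardize, and compute principal components. Test these against loneliness. Regress about five out of connectivity, adding more until permutation-tested partial least squares no longer predicts the residuals from the features. Then rerank with those covariates and show both rankings, since adjustment can also remove real loneliness effects.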